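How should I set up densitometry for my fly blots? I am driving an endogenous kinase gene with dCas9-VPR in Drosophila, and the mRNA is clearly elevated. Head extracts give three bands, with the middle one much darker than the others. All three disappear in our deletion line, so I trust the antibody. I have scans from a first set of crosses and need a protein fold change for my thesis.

Draw a separate box around each band and calculate three fold changes. For each one, subtract background, normalize to loading, and divide by that same band's average in control flies. Run an extract dilution series first, since a saturated middle band could look constant when it isn't.

Your deletion line proves that the bands need the gene, but it can't tell you which ones grow with more mRNA. CB1 is a useful warning. Activate Cnr1 in mouse neurons, and the Immunogenes antibody may show two to five times more of its faint ~45 kDa band with essentially no change in its dominant ~33 kDa band. Pooling hides much of such a response, since tripling a fifth of the signal lifts the total only 1.4-fold.

Experience in other labs is mixed, and your kinase could behave differently, so don't assume a faint band will be the responder. Treat these scans as a pilot, choose your readout, and test it on new crosses. Put all three bands in the thesis, labeled by apparent mass.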